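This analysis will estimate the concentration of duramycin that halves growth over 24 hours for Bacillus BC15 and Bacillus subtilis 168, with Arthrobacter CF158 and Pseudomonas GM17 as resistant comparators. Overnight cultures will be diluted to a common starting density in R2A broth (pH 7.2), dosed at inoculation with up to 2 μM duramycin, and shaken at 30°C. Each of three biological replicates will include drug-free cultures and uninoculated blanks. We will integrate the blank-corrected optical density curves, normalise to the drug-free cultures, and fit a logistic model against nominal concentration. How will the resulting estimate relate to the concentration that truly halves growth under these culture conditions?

Think of a Bacillus cell arriving from the overnight culture. It meets the full dose while restarting growth, and duramycin crosses its wall and binds membrane phosphatidylethanolamine. Depending on the dose, the cell carries on, stalls or dies. Over the following hours, survivors may remodel their envelopes or be overtaken by less susceptible variants, so a treated culture can show a long delay followed by fairly normal growth.

That recovery means the cells measured late may differ from those you inoculated. It would badly mislead a single 24-hour reading, because treated cultures could catch up. Your integral, however, retains the lost hours. As a rough example, if controls spend an effective 20 hours at full density, a ten-hour delay halves the area. Recovery is part of growth over 24 hours, so it belongs in the quantity you have defined.

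I also considered whether the cell actually experiences the nominal dose. Duramycin is a compact, cross-linked peptide that should be stable at pH 7.2 and 30°C, and R2A contains little lipid to sequester it. An inoculum of roughly 10⁶ to 10⁷ cells per mL, with a few million target lipids each, could bind about 0.005 to 0.05 μM. That is small against doses of several tenths of a micromolar or more. Binding increases as the culture becomes dense, but by then the delay has largely been set. Losses to cells and plastic would need to approach half the dose to shift the estimate twofold, which is unlikely in that range.

Your estimate should therefore be close to the added concentration that halves cumulative 24-hour growth at this inoculum, provided your doses bracket the midpoint. Report it as an area-based IC50, since values for initial killing or final yield can differ. If the comparators never reach half inhibition, report them as greater than 2 μM without extrapolating.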